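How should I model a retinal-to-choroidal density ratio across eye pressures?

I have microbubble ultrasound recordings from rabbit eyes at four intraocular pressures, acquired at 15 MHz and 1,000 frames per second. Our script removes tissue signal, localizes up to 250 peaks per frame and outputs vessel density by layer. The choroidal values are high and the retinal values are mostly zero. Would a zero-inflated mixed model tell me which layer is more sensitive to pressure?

Retinal bubbles can be dimmer than leftover clutter and noise. Keeping the 250 brightest peaks can therefore erase that layer even when a frame holds fewer than 250 bubbles, so your zeros may come from processing.

Before fitting anything, rerun a recording with only that limit removed. Coherent retinal vessels rising above the vitreous background establish an artifact. Evidence for this effect is limited, which makes your own rerun important. Its false localizations make it unsuitable for ratios, so rebuild every recording:

1. Register the frames and apply singular value decomposition over about 800 frames, cutting at the singular value curve's first inflection.
2. Subtract the standard deviation of vitreous intensity throughout the data.
3. Separate flow toward and away from the probe.
4. Localize each subset with a Gaussian kernel, avoiding any routinely reached limit.
5. Link detections and retain tracks lasting at least 10 consecutive frames.

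Model the densities once the vitreous is nearly empty and the layers are distinct. For remaining zeros, check filter losses, imaging plane and sensitivity before inferring lost perfusion.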